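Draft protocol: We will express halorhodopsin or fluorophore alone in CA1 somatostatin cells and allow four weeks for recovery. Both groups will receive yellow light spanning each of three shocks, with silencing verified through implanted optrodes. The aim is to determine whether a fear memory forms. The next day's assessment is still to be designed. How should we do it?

Comments: Ineffective silencing is the usual concern, but the optrodes cover that. More important is that learning happens under a temporary, imposed condition, which recall may afterwards require. Here, disinhibited pyramidal cells are probably recruited preferentially, and natural cues may miss them. A laser-off test alone could therefore pass off a stored memory as one that never formed. Reports are mixed across labs, so check whether silencing again reveals one.

1. Before conditioning, record three minutes off and three on, to check that silencing alone causes no freezing. Add opsin mice to be shocked without light.
2. At 24 hours, record two minutes off, three on and two off, with training light settings and no shocks.
3. Do this in both the training context and a distinctly novel one, counterbalancing order.
4. Then measure laser-off recall in the training context.
5. Compare light-minus-baseline freezing with controls. Read a reversible, pairing-dependent rise in either context as evidence that memory formed.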